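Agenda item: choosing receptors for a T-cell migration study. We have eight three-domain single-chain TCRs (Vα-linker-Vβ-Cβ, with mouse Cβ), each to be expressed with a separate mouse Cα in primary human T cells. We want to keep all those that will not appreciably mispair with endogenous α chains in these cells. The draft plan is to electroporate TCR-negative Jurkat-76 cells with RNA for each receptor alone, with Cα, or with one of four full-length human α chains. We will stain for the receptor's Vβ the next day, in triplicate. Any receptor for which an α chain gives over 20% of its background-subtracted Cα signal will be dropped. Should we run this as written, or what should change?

The screen treats surface Vβ in the presence of a human α chain as a forecast of mispairing in primary T cells. Several things could produce that signal. A single-chain receptor might reach the surface without a partner, but the receptor-alone condition measures this and subtraction removes it. Jurkat-76 supplies no endogenous TCR to confuse the stain, and differences between Vβ antibodies largely cancel because each receptor is compared with itself.

The stronger rival is pairing that happens only because nothing competes with it. In the draft, an abundant human α chain has no other β chain to join, the receptor has no mouse Cα, and CD3 is freely available. In the intended cells, endogenous β competes for α, mouse Cα competes for the receptor, and complete TCRs compete for CD3. A receptor could therefore exceed 20% in Jurkat-76 yet scarcely mispair in use. Triplicates would reproduce this bias, and dropping on the worst of four chains would amplify it. That matters when the aim is to keep every usable receptor.

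A low signal is also ambiguous, since pairing depends partly on the variable domain and four α chains poorly represent a polyclonal repertoire. Primary cells supply both the repertoire and the competing β chains. Their endogenous Vβ would confound the planned stain, but mouse Cβ identifies the introduced receptor uniquely.

In those cells, little surface receptor without mouse Cα is good evidence of little mispairing. A high signal still shows only opportunity, because the intended partner is missing, so rejection needs evidence obtained with that partner present.

Change the plan, since it carries a substantial risk of discarding usable receptors. Express each in primary T cells with and without mouse Cα, stain for mouse Cβ, and keep those whose background-subtracted signal without Cα is at most 20% of that with it. Drop any others only if surface receptor immunoprecipitated from cells coexpressing mouse Cα carries appreciable human α chain.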